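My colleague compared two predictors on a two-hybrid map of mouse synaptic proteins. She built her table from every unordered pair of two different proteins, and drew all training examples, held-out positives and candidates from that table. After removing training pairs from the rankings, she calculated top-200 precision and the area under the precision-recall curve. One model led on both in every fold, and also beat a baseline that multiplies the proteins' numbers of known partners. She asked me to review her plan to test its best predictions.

The first thing to establish is which pairs could enter the rankings. Hers all join two different proteins, so her comparison already measures partner finding and can stand.

Trouble arises when a benchmark also admits proteins paired with themselves. Self-interactions are far denser than other interactions, and a model that scores them highly can look excellent in cross-validation and in a new assay while discovering hardly any partners. In that case, a reviewer should count the self-pairs in each top list and compare the models separately on and off the diagonal of the score matrix.

Here that count is zero by construction. Her training data, candidates and held-out positives all came from the same table, so masking the diagonal would remove nothing and leave every figure unchanged. Her baseline also addresses the separate worry that the winner merely picks well-connected proteins.

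I told her to proceed with the leading model. She should test its top pairs beside positive and random reference pairs, report positives/(positives + negatives), and list failed tests and autoactivators separately, as usual.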